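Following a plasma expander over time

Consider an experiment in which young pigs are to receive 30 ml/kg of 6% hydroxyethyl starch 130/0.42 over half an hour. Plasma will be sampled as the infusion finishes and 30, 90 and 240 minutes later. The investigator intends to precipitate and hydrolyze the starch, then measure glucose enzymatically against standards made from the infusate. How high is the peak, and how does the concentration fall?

Enzymatic detection counts only unsubstituted glucose. In such pigs it can give values roughly a fifth below total-glucose measurements at the very first sample, and the gap persists for at least four hours. The likely reason is that most of the rise in the starch's substitution occurs during infusion. Trusting the earliest point therefore risks understating the peak itself. Reaction with o-toluidine includes substituted glucose and is expected, from that chemistry, to be more accurate. Read every hydrolysate with o-toluidine, beginning with the first, and never use that first sample to rescale one assay to the other.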